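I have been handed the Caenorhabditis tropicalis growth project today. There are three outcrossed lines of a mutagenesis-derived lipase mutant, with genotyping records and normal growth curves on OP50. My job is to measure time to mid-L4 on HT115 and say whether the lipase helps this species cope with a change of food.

If they slow down, can I blame the lipase? Not yet. In C. elegans RB2355, a background copper-importer mutation stays almost silent on OP50 but badly slows growth on HT115, without RNAi. That is one stock in another species, so I need my own check.

I'll make an independent CRISPR null and time it beside all three lines and wild type on both foods. I'll use bleached eggs and pure lawns, since even 1% OP50 could hide trouble. I'll trust only lines matching that null on HT115, and test any shared delay by restoring the lipase.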